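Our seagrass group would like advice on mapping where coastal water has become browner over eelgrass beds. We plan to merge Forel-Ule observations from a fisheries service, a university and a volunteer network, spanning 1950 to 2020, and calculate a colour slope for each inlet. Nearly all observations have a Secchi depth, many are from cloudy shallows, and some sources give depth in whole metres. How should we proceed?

Build a table showing, for each source and year, how many samples were turbid and how many of those reached class 12. Leave out colour values beyond 1-21, and take turbid to mean a Secchi depth of 2 m or less. Keep the sources separate, so that one's high readings cannot fill another's gap.

The reason is that historical records can contain almost none of the yellowish-to-brown Ule classes, 12-21, for years on end, even when the water was turbid. An inlet whose series crosses the end of that stretch could appear on your map as browning when the method changed. Range screening won't catch this, and colour may still correlate with clarity. The pattern rests on slight evidence from coastal monitoring and isn't established for pooled archives, so your table has to decide whether it applies.

Where a source has high classes throughout, a missing Ule set is unlikely and you can fit normally. Where it has few turbid samples, the check says little. Where turbid samples abound but high classes are missing for years, mark the whole stretch up to their consistent appearance, even if an odd earlier year has some.

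Ask that organisation which colour sets its crews used and when. They may seldom have used the Ule set, but the inlets may also have been greener then. Missing classes can't tell you which, or how large any bias is. Don't read a logbook's silence as confirmation that nothing changed.

For eelgrass, a map of Secchi trends is a useful alternative, provided you describe it as clarity and make no browning claim. Be careful with the whole-metre sources, which can hide change where readings are only 1-2 m.

If you still need the colour map, try the slopes with and without each suspect stretch. Dropping years might erase a real shift and doesn't certify what remains. Publish both versions, and mark every inlet whose trend crosses an unexplained boundary as unresolved.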